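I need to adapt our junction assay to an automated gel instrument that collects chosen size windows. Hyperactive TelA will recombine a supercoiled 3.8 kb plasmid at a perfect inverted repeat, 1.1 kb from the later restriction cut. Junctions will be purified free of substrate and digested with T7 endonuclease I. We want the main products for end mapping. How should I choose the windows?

Contamination by unreacted plasmid is the obvious fear, but purification removes it. I'm more concerned about selecting by predicted size when the prediction comes from substrates lacking this symmetry. Blind collection discards whatever the model failed to anticipate, and makes the remainder seem typical.

Windows at the textbook sizes of 3.8, 5.4 and 2.2 kb would retain only paired arms, so I could end up mapping a minor pathway.

Even mild digests of these junctions give mostly individual arms, seemingly through cleavage of all four strands. The repeat's symmetry might be why, though breaking it at the centre doesn't consistently help. I'll therefore plan on 2.7 and 1.1 kb. First I'll view a whole analytical lane, beside undigested junction and digested linear substrate. If only the junction digest contains arms, I'll collect those two windows and keep the two-arm products separately.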